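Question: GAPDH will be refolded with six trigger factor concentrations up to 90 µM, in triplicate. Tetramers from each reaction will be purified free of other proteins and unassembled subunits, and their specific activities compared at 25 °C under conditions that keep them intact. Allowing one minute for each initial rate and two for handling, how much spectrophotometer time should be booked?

Model answer: The booking depends on whether one short window suits every sample. If some start late, it will make them seem defective, much as an overnight reading misses bacteria that need a second day to form colonies near an antibiotic disk.

In unfractionated refolding mixtures this happens because trigger factor recaptures nearly folded subunits, delaying assembly and requiring long recordings. It takes both chaperone and subunits still waiting to assemble. These samples contain neither, so initial rates are appropriate.

Eighteen samples, three native controls and three blanks make 24 runs. At three minutes each, book 72 minutes plus warm-up time.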